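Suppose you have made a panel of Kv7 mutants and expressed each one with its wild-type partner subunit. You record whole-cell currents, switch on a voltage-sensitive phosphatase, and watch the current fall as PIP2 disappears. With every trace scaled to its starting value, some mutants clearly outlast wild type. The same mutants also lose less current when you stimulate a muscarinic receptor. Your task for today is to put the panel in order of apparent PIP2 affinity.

Every trace has been scaled to its starting value, and that removes the number we most need, which is how much current flowed at rest. A mutant that exchanges PIP2 slowly could outlast wild type in both assays while needing more PIP2 to open. The two assays share this weakness, so they can agree on a ranking that is upside down.

So begin by expressing each construct with and without PIP5K, the kinase that raises PIP2. Hold channel DNA and subunit ratios constant. Measure absolute current density at a saturating voltage, say +40 mV. Activation midpoints won't do, because they can shift equally in mutant and wild type.

Now divide mean density with PIP5K by mean density without it, and call that F. A channel that was short of PIP2 gains more, so a larger F suggests lower apparent affinity. Compare only matching subunit compositions, bootstrap the differences, and leave unresolved pairs tied.

Next, check that surface expression is normal and that PIP5K brings the current up to the wild-type level. List partial rescues separately, since they could reflect very weak binding or faulty conduction, coupling or trafficking. A pore mutant makes a useful control.

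Only then turn to kinetics. In separate phosphatase-expressing cells, step to −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Take decay and recovery half-times, because the curves can be sigmoidal. Large F with faster decay supports lower affinity. Small F, healthy basal current and slower decay support higher affinity. Large F with slower decay and recovery suggests a greater PIP2 requirement with altered kinetics. Never turn those rates into a dissociation constant.

The evidence for that last pattern is narrow, slow exchange remains a hypothesis, and rescue cannot separate binding from gating. Confirm important rankings with diC8-PIP2 concentration-response curves in excised patches.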